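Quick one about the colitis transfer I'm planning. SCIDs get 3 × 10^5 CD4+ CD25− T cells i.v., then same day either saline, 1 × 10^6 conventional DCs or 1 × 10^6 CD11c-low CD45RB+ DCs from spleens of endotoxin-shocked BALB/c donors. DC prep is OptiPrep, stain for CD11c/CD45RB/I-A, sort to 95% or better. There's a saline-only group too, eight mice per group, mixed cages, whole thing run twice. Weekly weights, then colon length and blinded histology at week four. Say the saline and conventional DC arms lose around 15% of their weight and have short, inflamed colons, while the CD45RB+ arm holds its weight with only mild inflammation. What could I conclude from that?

You could conclude that the CD45RB+ DC preparation limits transfer colitis through week four, while the same number of conventional DCs doesn't. Blinded histology supports the weights, mixed cages limit microbiota differences, and the repeat shows reproducibility.

I did wonder about passenger regulatory T cells, but the numbers are against them. Your impurities total at most 50,000 cells, and even if all were ordinary splenic T cells, only a few thousand would be Tregs. Protection typically takes tens of thousands or more. Your sort also selects against them, since mouse Tregs lack I-A and are mostly CD45RB-low. So credit the DCs, leaving their mechanism and effect on established disease for later.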